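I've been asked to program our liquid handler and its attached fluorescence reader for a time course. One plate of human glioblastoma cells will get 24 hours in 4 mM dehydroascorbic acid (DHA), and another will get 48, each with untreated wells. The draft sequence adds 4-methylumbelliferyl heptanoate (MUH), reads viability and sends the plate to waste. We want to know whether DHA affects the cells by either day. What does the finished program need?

The disposal step has to go, because I need those wells for sulforhodamine B (SRB) staining. With this treatment, glioblastoma cells give almost normal MUH fluorescence at 24 hours while their attached protein can be as low as roughly half of control. Waiting won't rescue the fluorescence assay. By 48 hours the effect is clearer with SRB, and MUH still hardly shifts. The robot could deliver two beautifully precise readings and miss the effect both times.

So I'll program a PBS wash, addition of MUH at 100 µg/mL in medium free of serum and phenol red, an hour at 37 °C, and a 460 nm read. Then the plate must come to me immediately for two washes in cold PBS, fixation in 10% trichloroacetic acid at 4 °C for 30 minutes, and the standard SRB stain.

My export should list both values for every well, each as a percentage of that day's untreated control. A protein decrease larger than the replicate spread, beside unchanged fluorescence, means MUH has missed something. In that event I'll report the pair and let SRB decide the answer for that day.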